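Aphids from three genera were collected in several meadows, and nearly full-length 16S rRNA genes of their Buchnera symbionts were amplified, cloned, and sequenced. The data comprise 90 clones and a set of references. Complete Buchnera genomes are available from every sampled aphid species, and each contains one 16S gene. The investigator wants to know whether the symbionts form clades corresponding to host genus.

The analysis follows from what a tip on the tree represents. A clone comes from one amplified molecule, which ordinarily traces back to one gene in one genome. Apart from laboratory errors, two clones can therefore differ because they came from different bacteria or because they came from different 16S loci in the same bacterium.

The second possibility matters in organisms such as Endozoicomonas, whose divergent copies can place one strain in several clades. In that case, sequences must be sorted by copy type before hosts are compared.

Here each genome has a single 16S gene. Every clone samples the same locus, so real sequence differences reflect differences among symbionts. There are no copy types to sort, and all good sequences belong in one analysis.

Proceed in the ordinary way. Remove poor reads and chimeras, align the clones with references and an outgroup, and infer a maximum-likelihood tree under GTR with gamma-distributed rates and 1,000 bootstraps. Then label tips by aphid genus and look for well-supported clades that recur across individuals and meadows, treating weak branches as unresolved.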